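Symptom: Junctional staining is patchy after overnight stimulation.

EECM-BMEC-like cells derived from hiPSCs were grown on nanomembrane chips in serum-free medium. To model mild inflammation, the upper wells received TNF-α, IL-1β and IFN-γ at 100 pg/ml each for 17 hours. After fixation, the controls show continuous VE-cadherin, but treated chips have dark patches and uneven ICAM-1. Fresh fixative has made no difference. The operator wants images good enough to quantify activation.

Likely cause: The dark patches are places where cells have been lost. Although 100 pg/ml seems gentle beside customary ng/ml doses, these cultures can lose cells at 50 pg/ml each. Most barriers fail around 25 pg/ml, whereas 10 pg/ml activates with little or mild leakage.

Remedy: Reset the dose before changing the stain.

1. Treat chips apically with 0, 1, 10, 25, 50 and 100 pg/ml each, keeping the medium and timing unchanged.
2. Examine the whole membrane by phase contrast while the cells are alive. Gaps visible now cannot be fixation artifacts. Score them as smaller or larger than a cell.
3. Measure one-hour lucifer yellow permeability, corrected for coated, cell-free chips, to catch invisible leaks. Values up to 0.6 × 10⁻³ cm/min are tight, and those above 1.5 × 10⁻³ are disrupted. Include unassayable chips in your report.
4. Once coverage is established, divide ICAM-1 intensity by that of same-day controls and count nuclei. Expect a modest rise, roughly one and a half times, at 10 pg/ml.

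The evidence for cell loss is qualitative and comes from one line, so repeat the series whenever the line or medium changes.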